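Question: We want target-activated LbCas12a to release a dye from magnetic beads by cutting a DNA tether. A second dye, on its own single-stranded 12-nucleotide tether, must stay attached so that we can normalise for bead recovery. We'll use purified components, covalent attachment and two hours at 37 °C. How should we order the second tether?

Best answer: Most people would worry about tethers falling off warm beads, but your covalent attachment answers that.

The harder requirement is that one component must do nothing at all, and you will be tempted to trust a catalogue description for it. Disabling changes often leave a remainder large enough to matter. Fly geneticists long used a "null" allele of the receptor Draper that still makes some protein, probably enough to keep neuronal pruning going, which made the receptor seem partly dispensable.

Your equivalent of that allele would be a "nuclease-resistant" tether, exposed for hours to an enzyme that cuts repeatedly. Reference dye would leave in positive samples, so you would underestimate bead recovery and distort every ratio.

Activated LbCas12a can cut strands with 2′-O-methyl or phosphorothioate throughout. Order locked nucleic acid (LNA) at all twelve positions. Cheaper LNA/DNA mixtures slow the cutting or move it to particular sites.

Experience varies among labs, and beads are a further unknown, so check first. Incubate 500 nM free tether with 50 nM enzyme, 50 nM guide and 20 nM target for over two hours, alongside plain DNA. Stop aliquots at 65 °C for 10 minutes and run a 20 percent polyacrylamide, 8 M urea gel. Require a persistent full-length band without shorter products, then confirm that target releases no reference dye from your beads.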